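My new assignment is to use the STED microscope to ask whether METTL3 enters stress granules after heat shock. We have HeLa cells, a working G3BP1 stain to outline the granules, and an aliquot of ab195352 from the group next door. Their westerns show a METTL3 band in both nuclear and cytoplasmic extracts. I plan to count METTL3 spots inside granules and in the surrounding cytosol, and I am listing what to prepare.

Better resolution cannot reveal unlabeled protein. Abcam ab195352 sees cytoplasmic METTL3 on denaturing westerns yet barely stains it in fixed cells, so empty granules would tell me nothing. I need Proteintech 15073-1-AP for this job. Only one laboratory's work supports the distinction, so I'll test cytoplasmic sensitivity under my STED fixation. Staining should drop with METTL3 depletion, follow changes in fraction blots, and match anti-tag staining in cells expressing tagged METTL3. Depletion alone would be insufficient, since the Abcam antibody passes that test too. Then I can count spots.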